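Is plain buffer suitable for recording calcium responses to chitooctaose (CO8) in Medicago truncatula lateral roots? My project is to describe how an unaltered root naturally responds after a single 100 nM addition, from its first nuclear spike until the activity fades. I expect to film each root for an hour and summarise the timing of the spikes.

**Accepted answer:** Yes, it is. Around half of a CO8 dose vanishes from the liquid around these roots within 10 minutes. That misleads people who assume a fixed exposure when estimating sensitivity, and they can slow the loss with acetazolamide. Your subject, however, is the natural response to one addition, and the root's removal of CO8 is part of that response. The drug would change the very timing you want to describe. Keep volumes consistent, state 100 nM as the amount added at time zero, and film without an inhibitor.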